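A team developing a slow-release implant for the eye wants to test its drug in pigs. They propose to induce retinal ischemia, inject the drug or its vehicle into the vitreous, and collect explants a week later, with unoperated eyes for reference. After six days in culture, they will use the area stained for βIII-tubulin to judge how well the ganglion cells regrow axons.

**1. Why might stained area mislead them?**

It includes any glia that express βIII-tubulin. In adult rat explants grown serum-free on laminin, earlier pressure-induced ischemia and injection increase glial outgrowth, giving dozens of such cells versus a handful from untouched eyes. How far this inflates area is unknown. The finding comes from rats, so the pig cultures need checking.

**2. When could they keep area?**

They should stain several retinas per group for tubulin, GFAP and nuclei, with single-stain controls for bleed-through. They then measure area with and without glial signal, preserving traceable axons and classing labeled cell bodies and unresolved overlaps as possibly glial. Area is acceptable if that signal is negligible in every group and excluding it leaves the group difference unchanged.

**3. What should they measure otherwise?**

They should count axons, a method with practical use behind it but no direct benchmarking against area. A blinded observer counts tubulin-positive, GFAP-negative fibers passing 200 µm from the edge around the complete explant. Fibers lying along glia are traced, because masking GFAP would remove genuine axons. The team should report glial outgrowth and double-positive cells separately, and judge the drug on the axon count.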